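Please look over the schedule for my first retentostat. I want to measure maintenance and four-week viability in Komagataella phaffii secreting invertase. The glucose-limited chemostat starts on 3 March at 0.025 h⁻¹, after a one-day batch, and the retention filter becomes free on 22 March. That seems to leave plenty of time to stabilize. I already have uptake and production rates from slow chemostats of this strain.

Inoculate on 9 March and start the feed on 10 March. Confirm steady state and switch on the 22nd, after about seven volume changes (0.025 × 288 hours).

Your original schedule adds a week, which can roughly double maintenance during retention and lower viability and biomass yield, however stable the chemostat looks. Keep 12 days for every replicate, and postpone inoculation if the booking slips. Evidence is limited and this is no proven optimum, so test replicated durations before extending it.

Track viability and allow for retained dead cells when fitting biomass accumulation to qS = μ/YXS + mS + qP/YPS. Uptake qS and production qP are per viable biomass, μ is growth rate, mS is maintenance, and the Y terms are maximum yields.

For a reference, regress your chemostats' product-corrected uptake against μ in moving windows of three dilution rates, taking parameters where they stabilize. Ignoring production and death, viable biomass should approach perfusion rate times feed glucose concentration divided by mS. If it falls short, check chemostat duration, leakage and feed.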